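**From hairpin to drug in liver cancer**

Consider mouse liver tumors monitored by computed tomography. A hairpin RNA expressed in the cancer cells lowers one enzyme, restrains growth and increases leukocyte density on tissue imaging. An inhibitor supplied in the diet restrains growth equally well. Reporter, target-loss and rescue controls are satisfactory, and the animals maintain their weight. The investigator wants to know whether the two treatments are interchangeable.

Equal growth can conceal opposite immune effects. Unlike the hairpin, a dietary drug reaches immune cells, and it may deplete them while satisfying all these controls. Two further measurements are therefore needed. Count CD45+ cells per milligram after about five days of treatment. Then compare each intervention's tumor volume, relative to control, between normal and Rag2-deficient hosts, which lack T and B cells. Treat the interventions as interchangeable only when infiltration moves the same way and immune dependence agrees. Reversals are not seen consistently across laboratories, so check each compound and model directly.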